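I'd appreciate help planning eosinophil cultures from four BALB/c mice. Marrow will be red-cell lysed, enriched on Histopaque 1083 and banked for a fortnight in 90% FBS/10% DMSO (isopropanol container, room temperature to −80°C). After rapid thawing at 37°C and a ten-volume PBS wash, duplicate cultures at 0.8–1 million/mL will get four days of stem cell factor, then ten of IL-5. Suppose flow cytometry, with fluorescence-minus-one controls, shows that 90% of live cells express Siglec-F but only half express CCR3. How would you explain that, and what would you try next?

Siglec-F appears relatively early in mouse eosinophil development, whereas surface CCR3 rises later as the cells mature. A culture that is 90% Siglec-F positive after ten days of IL-5 has therefore committed well to the lineage, and it is quite plausible for only half the cells to have detectable CCR3. Differentiation is asynchronous, and cultured eosinophils often express less CCR3 than those from blood or tissue. Your fluorescence-minus-one controls make a misplaced gate unlikely, although a dim, continuous population will straddle even a correct gate.

Could freezing have damaged the progenitors? Cooling at roughly 1°C per minute in serum and 10% DMSO, storing for only a fortnight, and thawing rapidly with a wash normally preserves marrow progenitors well. Mature granulocytes suffer most, and you do not need those. Any progenitor loss would mainly reduce the number of cells harvested. The cells you stain are descendants of the survivors, two weeks and several divisions removed from the DMSO, and their 90% Siglec-F positivity shows that they responded to IL-5. Freezing is a poor explanation for a selective shortage of CCR3, so I would keep the banking step.

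The most likely explanation is a successful eosinophil culture at mixed stages of maturity. Continue IL-5, typically at 10 ng/mL, for another four days or so, refreshing the medium every two days and keeping the density near 1 million/mL. On days 14, 16 and 18, record viable counts and both the percentage and intensity of CCR3 staining within the Siglec-F gate, with cytospins to look for eosinophilic granules and ring-shaped or segmented nuclei. I would expect CCR3 to rise, though not necessarily to 90%. Harvest when it levels off and before viability falls, and sort the double-positive cells if your experiment needs a uniformly CCR3-positive population.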